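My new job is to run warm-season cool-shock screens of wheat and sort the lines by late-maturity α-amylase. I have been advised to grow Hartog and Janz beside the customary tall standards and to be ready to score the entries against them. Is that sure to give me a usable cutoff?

With tall standards alone, I risk passing susceptible lines, because summer shocks can turn those standards positive and lift the cutoff. That's established under glass at one site, though it varies between labs.

So yes, the pair is worth growing. Both normally stay low in practice, which falls short of a guarantee. Every run, I'll split each control's tillers between shock and no shock. If the tall standards rise, I'll try scoring against shocked Hartog and Janz, once I've seen that they remain low and a shocked susceptible control is high.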